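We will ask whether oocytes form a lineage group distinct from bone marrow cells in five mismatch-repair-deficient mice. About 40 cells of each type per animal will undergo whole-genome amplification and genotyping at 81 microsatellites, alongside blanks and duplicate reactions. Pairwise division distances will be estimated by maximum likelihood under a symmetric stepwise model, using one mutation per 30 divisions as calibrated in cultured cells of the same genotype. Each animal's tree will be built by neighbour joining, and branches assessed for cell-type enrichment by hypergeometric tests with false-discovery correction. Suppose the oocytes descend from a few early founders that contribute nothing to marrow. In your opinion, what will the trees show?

The trees should show oocytes in one or a few significantly enriched branches, largely separate from marrow.

At the stated rate per locus, 81 microsatellites accumulate roughly two to three mutations per division. Each founder's descendants will therefore share variants absent from marrow, and with few founders, 40 oocytes should sample each clone repeatedly. Separate founders need not join into a single clade.

The rate calibrated in culture may differ in vivo, but a uniform error mainly rescales branch lengths and leaves the grouping intact. Amplification errors may misplace occasional cells without erasing the pattern. Enrichment should recur across the five mice, with absolute division counts remaining approximate.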